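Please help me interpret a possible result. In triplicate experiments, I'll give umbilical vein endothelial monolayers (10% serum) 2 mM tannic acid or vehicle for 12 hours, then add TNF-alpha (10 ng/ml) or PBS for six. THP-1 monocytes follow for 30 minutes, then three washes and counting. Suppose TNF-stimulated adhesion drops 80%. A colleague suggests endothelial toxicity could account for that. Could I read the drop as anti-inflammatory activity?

Tannic acid at 2 mM is about 3.4 mg/ml, and cultured cells often suffer at tens of micromolar. Serum binds some, but 10% serum supplies only a roughly equal mass of protein, so expect precipitation with incomplete protection. After 12 to 18 hours, the monolayer will probably be injured, detached or effectively tanned. Such cells cannot upregulate adhesion molecules, which could easily explain an 80% drop. Repeat at roughly 1 to 20 µM, confirm monolayer coverage and viability by imaging, and wash before adding THP-1 cells. At 2 mM, your colleague's explanation is the likelier one, and you cannot read the drop as anti-inflammatory activity.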